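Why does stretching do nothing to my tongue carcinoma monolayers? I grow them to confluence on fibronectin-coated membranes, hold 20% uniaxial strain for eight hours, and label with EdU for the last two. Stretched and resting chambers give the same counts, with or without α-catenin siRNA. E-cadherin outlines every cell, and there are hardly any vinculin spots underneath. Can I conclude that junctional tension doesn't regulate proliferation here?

Not yet. Even with barely visible focal adhesions, stretch can activate focal adhesion kinase (FAK), whose growth signal can cancel junctional inhibition and leave knockdown no decrease to abolish.

Add PF-573228, starting at 10 µM, to static and stretched chambers from two hours before stretch until fixation. Compare vehicle, inhibitor, inhibitor plus control siRNA, and inhibitor plus α-catenin siRNA. Masking predicts stretched/static EdU ratios near one, below one, below one, and near one, respectively.

Results vary among labs, so test this in your line, checking that stretch raises FAK phospho-Tyr925 and the drug prevents it.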